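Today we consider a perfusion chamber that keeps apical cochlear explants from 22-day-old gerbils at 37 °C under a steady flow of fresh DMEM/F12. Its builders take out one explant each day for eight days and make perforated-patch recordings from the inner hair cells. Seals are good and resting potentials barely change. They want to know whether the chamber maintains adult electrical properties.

A quick verdict would mistake survival for maturity. These cells can be recorded for at least eight days, and their resting potential can hold steady while one potassium current replaces another.

Think about what the pump delivers. The medium carries millimolar calcium, which shuts most transducer channels at rest and removes the depolarisation that keeps the cells adult. Neither perfusion nor gentler patching changes that. Expect fast BK current to be gone around day 5, leaving a large, slow delayed rectifier. Expect the immature inward rectifier, I_K1, to reach roughly 100 pA by day 8.

So change the reservoir. About 2.2 mM HEDTA should bring free calcium near the endolymph-like value of 40 µM, though you must check it. More transducer current then flows, and more BK survives.

To judge the chamber, step from −84 to −25 mV and read BK at 0.7–1 ms. Then hyperpolarise from −64 mV to find I_K1, without fitting leak at very negative voltages. My timings rest on sparse evidence, so run fresh tissue and both media side by side.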